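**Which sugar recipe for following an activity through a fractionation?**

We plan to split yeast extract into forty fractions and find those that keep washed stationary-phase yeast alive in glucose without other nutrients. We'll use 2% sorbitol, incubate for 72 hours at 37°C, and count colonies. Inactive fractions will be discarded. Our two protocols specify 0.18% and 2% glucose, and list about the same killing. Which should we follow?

**Best answer**

You'll be throwing things away because they fail to move an outcome, and that outcome is at its limit: eleven times the input gives no more of it. A process driven that hard can be substantially weakened and still finish the job, so something that weakens it may seem to do nothing.

Worm biologists meet this when they use detergent to test whether the lining of the nucleus has loosened. Some partly defective mutants wash out normally, possibly because a little loosening is all the detergent needs. Imaging untreated tissue reveals the defect.

Your harsh treatment is 2% glucose, and your partial defects are the dents that each fraction makes in the death process. You risk binning active fractions, especially as separation dilutes their contents.

In this assay, doses that kill equally are not equally rescuable. Killing levels off near 10 mM (0.18%), and 2% (110 mM) can conceal about three logs of protection by nutrients. The surplus may provoke a more catastrophic death, though that is unproven.

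So start with 0.18%. Run your strain at 0, 2, 4, 6, 8, 10, 20 and 110 mM, and assay the fractions at the lowest dose giving full killing, with 110 mM alongside. Discard nothing on the 2% result alone.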